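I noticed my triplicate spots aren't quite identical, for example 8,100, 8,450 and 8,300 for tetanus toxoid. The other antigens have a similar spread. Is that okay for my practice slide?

Yes, that's very good. Those spots average about 8,280 with a standard deviation of about 175, giving a coefficient of variation (CV) of roughly 2%. Replicates within a slide are generally considered fine below 10 to 15%. Small differences in droplet volume, the slide surface and scanning mean they never match exactly.

Take the median of each triplicate, here 8,300, and carry on with the same protocol. On the real slides, look at the image for any triplicate with a CV above about 20%, checking for dust, a missed spot or a misplaced grid. Expect higher CVs for spots near background, where small differences make large percentages.

Save your printing conditions and scanner settings, and if you have spare serum from this run, freeze small aliquots to include in each batch. Variation between slides is usually larger than within one, and that serum will let you track it.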